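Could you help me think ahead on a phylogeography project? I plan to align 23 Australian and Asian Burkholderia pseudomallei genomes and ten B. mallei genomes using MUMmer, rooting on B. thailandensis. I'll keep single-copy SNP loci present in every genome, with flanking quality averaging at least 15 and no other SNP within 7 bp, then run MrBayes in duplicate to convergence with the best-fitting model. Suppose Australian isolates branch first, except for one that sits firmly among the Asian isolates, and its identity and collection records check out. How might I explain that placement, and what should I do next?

My first thought is recombination, which is extensive in B. pseudomallei. The 7 bp filter won't remove imported tracts, and converged MrBayes runs can confidently support a misleading tree. But pulling an Australian genome deep into the Asian group would take substantial Asian ancestry across both chromosomes, which a few imports wouldn't supply.

I also wonder whether filtering or tree method determines which group looks oldest, since B. thailandensis is a distant outgroup. That could shift the root and weaken an Australian origin, but moving the root wouldn't change this isolate's close neighbours. The ten B. mallei genomes represent one clonal lineage, so I'd count them once geographically.

I'd therefore read the placement as an Asian lineage introduced into Australia, perhaps through people, animals or goods, which is compatible with an Australian origin for the species. If the isolate is clinical, infection abroad is the main alternative, so I'd check lifetime travel history. Next, I'd confirm the placement for each chromosome and after masking recombination, then add public genomes to find its nearest relatives and sample soil and water near its source. A tight Australian cluster nested among Asian strains would support local establishment, though one isolate can't establish the date or route.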